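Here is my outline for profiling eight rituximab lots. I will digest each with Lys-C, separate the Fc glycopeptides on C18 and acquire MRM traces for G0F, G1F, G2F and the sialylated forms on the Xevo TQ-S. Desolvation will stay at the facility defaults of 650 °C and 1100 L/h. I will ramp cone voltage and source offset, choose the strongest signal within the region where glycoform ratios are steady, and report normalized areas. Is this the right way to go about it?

A profile obtained this way could understate the larger glycoforms, especially the sialylated ones, and inflate the smaller ones. For this glycopeptide on the TQ-S, in-source fragmentation does not change significantly as cone and offset are tuned for sensitivity, so your ratios can be steady while sugars are being lost. Fragmentation falls with lower desolvation temperature, gas flow and, less strongly, capillary voltage. Your outline varies none of these. Please revise it as follows.

1. Choose a sialylated parent such as G2FS1. Resolve native G2F from it chromatographically, or use a pure standard, so that real G2F is not counted as a fragment.

2. At the G2FS1 retention time, integrate G2FS1 as P and G2F as D. Calculate F = D/(D + P). Inspect the other smaller glycoform channels there too, since F follows only one loss.

3. Confirm which settings matter with your LC conditions. Inject one digest in triplicate at the defaults, with only cone and offset lowered, and with only temperature, gas and capillary voltage lowered. If F is high in all three, check for a coeluting native glycoform or make larger changes.

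4. If gentler heat, gas and capillary voltage reduce F, optimize them together, recording parent signal alongside F. For the 4+ ion at 0.15 mL/min in 0.02% TFA, use 350–450 °C, 400 L/h and 3 kV. Under those conditions, expect negligible fragmentation and undiminished sensitivity on the m/z 138 oxonium ion.

5. If lowering cone and offset reduces F, tune them for that purpose too. Where F does not respond to them, choose the values that give the best signal.

6. Keep the defaults only if they suit your LC flow and both F and the other losses are already negligible. Otherwise, save the optimized settings and run all eight lots with those.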